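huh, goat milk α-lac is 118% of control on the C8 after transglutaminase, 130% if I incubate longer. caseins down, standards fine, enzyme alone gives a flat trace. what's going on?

Most likely cross-linked casein is eluting under your α-lac peak. Transglutaminase turns caseins into dimers and larger polymers that run as broad humps, and α-lac elutes close enough to collect that area. That fits the caseins falling as the excess grows, while your standards and blank argue against calibration trouble or the enzyme itself. The extra area could even be hiding a real loss of α-lac.

To check, take treated and control milk to about pH 4.2 to 4.6 with acetic acid and acetate before adding any urea or reductant (goat casein precipitates better at the low end). Spin at 10,000 g for ten minutes and inject the supernatants at matched dilution. If α-lac returns to 100% or below, the excess came down with the casein. Some cross-linked material may stay soluble, so confirm by SDS-PAGE that the supernatants are free of it and the monomer band tracks the peak. Then measure α-lac that way, keeping the whole-milk run for caseins. Overlay your existing traces too, looking for a shoulder or raised baseline.

If you stop the enzyme by heating, use unheated aliquots for this test, since denatured α-lac precipitates with the casein. For milk that has to be heated, use reducing SDS-PAGE, with calibrated densitometry if you need a percentage. A shallower gradient around the peak may help, but trust it only if it agrees with the gel.

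Also check that you're comparing absolute areas, because α-lac's percentage of total area rises as casein drops out of the integration. Evaporation is a less likely cause, cured by sealed tubes and a control incubated equally long. Either would push β-lactoglobulin up by a similar proportion.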